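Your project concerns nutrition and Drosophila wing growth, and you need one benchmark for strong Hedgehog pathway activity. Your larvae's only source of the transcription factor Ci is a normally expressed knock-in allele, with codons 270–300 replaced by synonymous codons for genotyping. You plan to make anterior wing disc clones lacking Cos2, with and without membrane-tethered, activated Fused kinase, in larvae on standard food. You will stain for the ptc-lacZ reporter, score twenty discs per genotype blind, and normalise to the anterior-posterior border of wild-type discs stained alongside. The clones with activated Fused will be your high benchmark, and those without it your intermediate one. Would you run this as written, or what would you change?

The benchmark depends on the path from the ci allele to the reporter. Synonymous replacement of codons 270–300 leaves every amino acid unchanged, so the binding and phosphorylation sites of Ci are intact. Recoding could in principle affect splicing, message stability or translation, but the allele is stated to be normally expressed. It can be treated as wild type.

In an anterior clone lacking Cos2, full-length Ci is no longer efficiently processed to the repressor or held in the cytoplasm. It accumulates, but Suppressor of Fused still restrains it, and endogenous Fused is not properly activated without Cos2. The expected result is ectopic ptc-lacZ at an intermediate level.

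Adding membrane-tethered, activated Fused supplies the missing input. The possible objection is that Fused normally uses Cos2 as a scaffold, but that requirement chiefly concerns switching the kinase on, which this construct bypasses. Active Fused can phosphorylate Ci and relieve inhibition by Suppressor of Fused without Cos2. Reporter output should therefore rise to around the level at the border. It need not be the absolute maximum to serve as a strong benchmark.

The remaining steps are rearing, staining and scoring. Diet could influence signalling, but standard food fixes the reference condition. Anterior cells are competent to express the reporter, and both clone types act downstream of Hedgehog reception, so ligand supply matters little. Wild-type discs stained alongside correct for staining variation and provide a border undisturbed by clones. Twenty discs per genotype, scored blind, should resolve the expected difference.

Run the experiment as written. Clones lacking Cos2 with activated Fused should give the high benchmark, and those without it the intermediate one. Confidence in that ordering is high, and no change is needed.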